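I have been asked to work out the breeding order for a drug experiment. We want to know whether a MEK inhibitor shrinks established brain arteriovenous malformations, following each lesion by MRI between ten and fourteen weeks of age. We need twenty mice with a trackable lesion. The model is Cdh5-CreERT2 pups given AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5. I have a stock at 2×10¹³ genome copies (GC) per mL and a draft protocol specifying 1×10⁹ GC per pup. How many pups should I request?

A quick answer of twenty plus spares would buy a cohort that cannot test the drug. The draft dose looks small beside doses for widespread gene delivery, but lesions need only rare initiating events. It would give nearly 60 per brain and reduce survival, leaving me scanning crowded brains in whichever mice lasted. I must settle the dose first.

I want about two lesions each. Mean count is roughly dose/(1.6×10⁷ GC), so I need about 3×10⁷ GC, thirtyfold below the draft.

That relationship is thinly supported, and titres vary between facilities. I will pilot our lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording counts, spacing and survival to fourteen weeks. Any change of injection age, capsid, promoter or mouse background means recalibrating.

A 10 µL injection requires 3×10⁹ GC/mL. Using PBS with 0.001% Pluronic F-68, I will dilute the stock 1:100, then 1:10, then mix three parts with seventeen parts diluent. Anaesthetised P5 pups will receive it retro-orbitally, with 100 µg tamoxifen in corn oil subcutaneously in the same session. Cre-positive controls will get empty vector and tamoxifen.

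Now I can calculate the order: pups = required mice/(survival fraction × fraction with suitable lesions). With Poisson counts averaging 1.9, about 85% have a lesion. Assuming 80% survival, 20/(0.8 × 0.85) rounds up to 30 Cre-positive pups. I will add controls and a margin, then update both fractions from the pilot.

Lesions arise anywhere and may measure only 300–500 µm, so I will survey whole brains and check how many our scanner detects. Latex infusion and clearing in a subset will confirm feeding arteries and draining veins. I will also inspect spinal cords and spleens for bleeding. Dozens of lesions or deaths around weaning would mean cutting the dose at least tenfold.

Finally, a drug response under viral KRAS overexpression may not carry over to patients.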